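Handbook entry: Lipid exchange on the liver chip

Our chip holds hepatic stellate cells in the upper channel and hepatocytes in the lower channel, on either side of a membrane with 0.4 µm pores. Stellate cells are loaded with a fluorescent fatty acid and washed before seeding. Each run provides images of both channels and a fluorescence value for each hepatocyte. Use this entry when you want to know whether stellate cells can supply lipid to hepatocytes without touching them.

1. Pair every chip run with a test of unfiltered donor-conditioned medium. This matters most because the membrane passes albumin-bound fatty acids and exosomes but may stop large vesicles and lipid droplets. Hepatocytes can therefore stay dark even when transfer needs no contact.

2. Incubate labeled, washed donors in dye-free medium for about 24 hours so that carriers accumulate. Save the final wash.

3. Spin the medium at 300 × g for five minutes, keep any floating lipid, and confirm microscopically that no donors remain. Avoid sterile filtration, harder spins, and freezing, which can remove or damage large carriers.

4. Add about 500 µL per well to hepatocytes in a 24-well plate, matching the chip's donor-to-recipient ratio for a fair comparison. Image at 6 and 24 hours, and later if signal is still emerging.

5. Test a 0.4 µm filtered portion of the same medium alongside, because chip and plate also differ in dose and timing. With background subtracted, the fraction lost to filtration is 1 − (filtered signal / unfiltered signal).

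6. Apply the final wash to separate hepatocytes to reveal dye carryover, and take confocal stacks to confirm internalization. Filter albumin-bound probe alone, since adsorption can mimic size exclusion.

7. Read the formats together. Signal in both means contact is unnecessary and some carriers are small. Signal from unfiltered medium alone also means contact is unnecessary, and makes large carriers plausible. If both are negative, compare direct co-culture before suggesting contact dependence. A controlled positive on the chip remains valid.

8. Isolate and image particles before naming a carrier, because the evidence for size exclusion is limited and indirect. Retention by a 30 kDa filter cannot establish that vesicles are involved, since albumin is retained too.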